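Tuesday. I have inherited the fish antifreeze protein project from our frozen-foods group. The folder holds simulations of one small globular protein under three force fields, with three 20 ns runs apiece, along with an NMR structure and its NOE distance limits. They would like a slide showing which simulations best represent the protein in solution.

What did the spectrometer see? It averaged over many molecules in many conformations. My closest equivalent is all three runs together. If I grade them individually, I may count violations that the combined ensemble doesn't have.

So I need one effective distance per restraint and force field: R = [(r₁^−p + r₂^−p + r₃^−p)/3]^(−1/p), with each r averaged the same way over matching windows. The exponent is 3 for windows up to roughly the tumbling time and 6 far beyond it. I'm unsure where these fall, so I'll try both. My score is the mean of max(0, R − limit) over every restraint. I must find out whether the limits already include pseudoatom corrections.

One misassigned residue could decide a close contest, so I'll read through the biggest violations for clusters. Any defensible fix goes into all three comparisons, with the original scores alongside. I'll also remove each run in turn and look up which force field refined the structure, since it may have an advantage.

The slide can speak only for this protein. My replicates say nothing about other proteins, and a broader recommendation would need dozens of them, additional observables and a mixed-effects analysis.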